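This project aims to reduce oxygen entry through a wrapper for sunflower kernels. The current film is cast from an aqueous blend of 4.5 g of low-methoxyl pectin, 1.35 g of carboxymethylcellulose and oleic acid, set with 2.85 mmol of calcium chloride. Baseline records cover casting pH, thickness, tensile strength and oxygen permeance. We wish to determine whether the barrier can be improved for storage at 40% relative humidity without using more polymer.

We will replace the chloride with equimolar anhydrous calcium propionate, 530 mg per batch. Chloride lowers casting pH to about pectin's pKa, 3.5, whereas propionate should raise it toward 4.8 and reduce oxygen passage, probably by providing more carboxylates for calcium to link. We will record each batch's cooled pH. The primary outcome will be permeance multiplied by thickness, expressed as a propionate-to-chloride ratio with a confidence interval. Because outcomes vary between laboratories, adoption will require improvement over concurrent chloride controls in replicate batches at 40% humidity.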